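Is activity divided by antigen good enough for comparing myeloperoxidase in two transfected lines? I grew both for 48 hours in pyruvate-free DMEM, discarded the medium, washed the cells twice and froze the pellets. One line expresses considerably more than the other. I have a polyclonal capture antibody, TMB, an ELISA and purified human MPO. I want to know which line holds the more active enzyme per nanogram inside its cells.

Calibrate both assays against the same purified MPO, and then go ahead with your ratio. The shared standard puts active and total enzyme on one scale.

That ratio can mislead when MPO is harvested from conditioned medium. Secreted enzyme spends hours exposed to hydrogen peroxide there, losing activity to a different degree in each line while remaining visible to the ELISA. Those experiments need catalase during culture. You discarded the medium and are measuring washed cells, so your sample is not the pool that suffers this loss. Catalase in the medium does not improve intracellular specific activity, and your pellets are fine to use.

1. Lyse equal numbers of cells on ice in the same buffer, using protease inhibitors and a mild detergent compatible with antibody binding. Avoid azide, which inhibits MPO.

2. Spin out the debris and prepare several dilutions of each lysate. Treat untransfected cells the same way to establish background.

3. Coat a high-binding plate with your polyclonal antibody at 2 µg/mL and block it. Add lysates alongside standards covering roughly 4–250 ng/mL.

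4. After binding, wash away the other cell components and develop with TMB for 30–45 minutes, keeping the timing equal across wells.

5. Measure total MPO by ELISA, with standards at roughly 0.5–30 ng/mL. Use fresh wells, since the activity reaction can destroy antigen.

6. Take readings that fall within each curve and correct for dilution. Your stronger expressor will probably need diluting further.

7. Calculate relative specific activity (%) as 100 × active MPO / total MPO, and compare the lines across independently grown cultures.

A reproducible difference means that one line contains more activity per nanogram of MPO protein, which is what you asked. Label the result as intracellular specific activity, because it need not predict what you would find in the medium.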